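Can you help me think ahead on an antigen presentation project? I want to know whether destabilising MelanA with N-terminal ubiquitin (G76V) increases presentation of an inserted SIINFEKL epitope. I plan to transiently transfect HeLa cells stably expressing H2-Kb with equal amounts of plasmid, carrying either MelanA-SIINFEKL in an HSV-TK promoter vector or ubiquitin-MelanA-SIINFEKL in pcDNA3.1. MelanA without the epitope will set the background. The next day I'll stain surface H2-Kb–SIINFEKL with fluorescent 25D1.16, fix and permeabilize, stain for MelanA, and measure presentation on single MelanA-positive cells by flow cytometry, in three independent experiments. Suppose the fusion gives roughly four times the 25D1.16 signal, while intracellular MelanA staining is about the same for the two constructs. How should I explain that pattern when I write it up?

Intracellular staining measures a pool, set approximately by synthesis rate multiplied by protein lifetime. Presentation depends instead on the flow of protein through degradation, which at steady state equals the synthesis rate. Equal staining therefore need not mean equal antigen supply.

Here the promoters differ. The CMV promoter in pcDNA3.1 is commonly stronger than HSV-TK in HeLa cells, by roughly tenfold or more, and only a fourfold difference is needed to explain the result. As an illustration, making 100 molecules per minute with a mean lifetime of eight hours gives the same pool as making 400 with a lifetime of two hours. The second case delivers four times as much protein for degradation, and could give four times the presentation with no improvement in peptide yield per molecule made. Gating on MelanA-positive cells cannot correct this, because it selects on the pool.

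Saturation of peptide transport or H2-Kb loading could also compress a larger supply difference into fourfold. With tenfold greater synthesis, the fusion might even yield fewer complexes per molecule.

The write-up should say that the fusion construct gave fourfold more presentation at similar steady-state MelanA levels, consistent with greater synthesis offset by faster turnover. It cannot attribute the increase to destabilisation, since promoter strength alone could account for it. Both inserts should be put in the same vector, ideally with a co-translated reporter separated by a 2A peptide. Presentation can then be compared at matched reporter levels below saturation, with a cycloheximide chase confirming the shorter lifetime.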